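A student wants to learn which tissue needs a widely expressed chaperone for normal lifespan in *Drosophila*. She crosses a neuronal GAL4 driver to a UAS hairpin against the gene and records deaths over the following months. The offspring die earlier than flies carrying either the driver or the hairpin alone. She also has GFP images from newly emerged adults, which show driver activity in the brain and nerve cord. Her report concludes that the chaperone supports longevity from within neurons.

Before naming a tissue, measure where silencing occurs in aged flies.

**Question 1. Why does that measurement come first?**

**Answer.** Knockdown continues for months, but her images cover only the start of adulthood. A promoter's range can change with age. In *C. elegans*, supposedly neuronal *rab-3* transgenes can express in the intestine from about adult day 5, leaving a lifespan effect attributable to either tissue or both. Her parental controls cannot detect such a change, because neither combines driver and hairpin. The worm evidence is limited to a few lines and does not show that her driver drifts, so she must check it directly.

**Question 2. How should she carry out the checks?**

**Answer.** She should take five steps.

1. Image a driver reporter in young, middle-aged and old flies, using equally old nontransgenic flies to judge autofluorescence.
2. Cross the driver to hairpins with known gut, epidermal and muscle phenotypes, including positive and driverless controls. Activity too faint to see may still silence a gene.
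3. In old flies, use the driver to silence a ubiquitous fluorescent reporter that does not depend on GAL4, and quantify the signal in neurons and other tissues. This catches late activity that developmental phenotypes miss.
4. Put hairpin-only flies through the same assays, and confirm that their lifespan is normal, to detect background silencing.
5. Knock down the chaperone directly in any suspect tissue, verify the knockdown and measure survival.

**Question 3. What may she conclude?**

**Answer.** If knockdown in the suspect tissue shortens life similarly, stray expression could explain her entire result, although neurons might also matter. If verified knockdown there has no effect, the neuronal case becomes stronger. She may credit neurons alone when silencing stays within them across the relevant ages or independent evidence eliminates other sites. Her present data show only that the chaperone is needed in cells where the driver is active at some point in life.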